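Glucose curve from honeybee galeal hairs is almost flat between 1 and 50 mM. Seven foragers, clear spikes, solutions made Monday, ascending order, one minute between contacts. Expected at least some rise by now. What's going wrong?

Most likely your range is too low, as honeybee galeal hairs respond fairly weakly to glucose. I'd check these in order:

1. If counts are low throughout, try 10, 30, 100, 300 and 1,000 mM, with an electrolyte blank and 100 mM sucrose as a positive control. Spikes matching the blank may come from another cell.
2. One minute may leave hairs adapted, flattening an ascending series. Try 50 mM first on a rested hair. If it responds more strongly, use two-second contacts three minutes apart.
3. If counts are high throughout, suspect evaporation or contamination. Remake the solutions, use separate filling needles and expel a drop before each contact.

If fresh 1 M glucose and the sucrose both fail to beat the blank, try other hairs or a fresh bee.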